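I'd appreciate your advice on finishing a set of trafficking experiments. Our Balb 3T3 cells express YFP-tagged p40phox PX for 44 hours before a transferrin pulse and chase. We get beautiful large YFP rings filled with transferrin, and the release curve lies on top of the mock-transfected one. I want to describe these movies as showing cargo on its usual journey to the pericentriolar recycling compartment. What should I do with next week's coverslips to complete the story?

Use them to find out whether that destination still exists. The PX domain masks PI3P, with consequences much like inhibiting Vps34. Early endosomes stop supplying the central compartment, and Rab11a ends up in scattered peripheral dots. Your large rings may be swollen early endosomes from which transferrin returns directly to the surface, giving a perfectly normal curve.

1. Prepare PX-YFP, YFP alone and the non-binding R57Q version under identical conditions. Both controls, and untransfected neighbours, should retain a central cluster.

2. Feed labelled transferrin for 45 minutes and fix. Stain Rab11a with γ-tubulin, and Rab5 on a matching set. The Rab11a pattern is your most important result.

3. Image the entire cell depth by confocal microscopy. Around a fifth of normal cells tuck the compartment below the nucleus, where one plane could miss it.

4. Define a juxtanuclear wedge of 90 degrees, aimed at the centrosome and extending half a nuclear diameter, plus a subnuclear region and the remaining periphery. Subtract background and express Rab11a in each as a fraction of the whole cell. Expect about half in the wedge in controls.

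5. Compute three-dimensional Manders overlap of transferrin with each Rab. Affected cells should hold transferrin with Rab5 and largely apart from Rab11a. Plot overlaps and regional fractions against YFP brightness, because weaker expressers can lose central accumulation too.

6. Test PI3P dependence by treating untransfected cells with 3 µM VPS34-IN1 for one hour. EEA1 should come off endosomes and the cluster should break up, returning about half an hour after washout. SAR405 is an alternative, while wortmannin and LY294002 are unreliable for this.

The probe effect has been described mostly qualitatively, so your plots must establish whether any expression range is usable. If none matches the controls, describe the movies as perturbed traffic, and illustrate the normal route in fixed, probe-free cells with EEA1 marking early endosomes.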